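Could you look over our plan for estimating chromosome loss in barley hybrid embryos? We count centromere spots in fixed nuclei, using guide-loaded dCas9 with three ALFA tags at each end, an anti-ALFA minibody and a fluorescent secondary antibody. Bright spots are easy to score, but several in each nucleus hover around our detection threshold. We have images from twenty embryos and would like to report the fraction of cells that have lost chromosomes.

Those borderline spots come from a protein carrying only six tags, and each missed spot could pass for a lost chromosome. Restain with six tags at each terminus before estimating loss. With your two antibody layers, brightness grows almost proportionally from three tags to twelve, so expect about double. Don't go to twelve per end, which weakens labelling and raises background, or rely on short linkers, which add nothing measurable. The evidence covers only an abundant plant repeat, so first compare both proteins on nuclei with a known chromosome number.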